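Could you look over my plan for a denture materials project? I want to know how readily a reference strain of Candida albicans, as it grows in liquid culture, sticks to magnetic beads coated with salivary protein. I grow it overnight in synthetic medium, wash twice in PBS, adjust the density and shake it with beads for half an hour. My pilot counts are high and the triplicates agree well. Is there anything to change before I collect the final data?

Yes, remove the washes. Candida's Als adhesins respond to force, probably by clustering into patches that bind more tightly. In baker's yeast displaying Als5p, a single spin and gentle resuspension can nearly double initial binding without any vortexing. Your triplicates could agree because they were all activated equally.

1. Grow the cells in a buffered medium that can also serve for the assay, such as synthetic medium with 50 mM MOPS at pH 5.5. MES holds that pH better.
2. Read the density on an aliquot and throw it away. Dilute the culture gently with the same medium if needed.
3. Swirl only until the cells are suspended, and slowly pipette 1 mL straight into each tube.
4. Add about one bead per ten cells. Shake at about 170 rpm for a fixed time of ten minutes or less. Half an hour is too long, since the assay itself can activate cells within about fifteen minutes.
5. Capture the beads on a magnet, rinse once gently, and release the cells in 1 M NaOH for twenty minutes. Remove the beads and convert OD600 to cell number with your own calibration. The count includes cells stuck to other cells.

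Vortexing activates C. albicans, but the size of its response to pelleting is uncertain, so measure it. From at least two cultures, assay triplicates left untouched (U), spun and resuspended in the same medium (S), and spun, resuspended and vortexed for one minute at 2,500 rpm (V). U is the value to report. S/U gives the inflation from pelleting, and V/U gives total inducibility.

If you must use PBS, first rehearse the transfer with the culture's own medium, and accept it only if binding matches U within the precision you need. Do not assume that a slower spin or a rest afterward will preserve the baseline.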